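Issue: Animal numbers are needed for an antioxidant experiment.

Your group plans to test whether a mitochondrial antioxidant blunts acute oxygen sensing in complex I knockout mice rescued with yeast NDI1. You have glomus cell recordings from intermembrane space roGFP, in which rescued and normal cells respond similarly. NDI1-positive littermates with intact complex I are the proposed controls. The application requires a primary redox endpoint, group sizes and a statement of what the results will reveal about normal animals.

Run a matrix pilot before calculating numbers. The existing traces show that the familiar signal returns, but cannot locate its source. NDI1 faces the matrix, where it converts the normal hypoxic decline in reactive oxygen species (ROS) into an increase. Peroxide from there may account for the intermembrane response. Your antioxidant could therefore act on a source that normal animals lack.

1. Make the matrix roGFP response the primary redox endpoint.

2. Include wild type and knockout, each with and without NDI1. The proposed littermates cannot represent normal signaling, since NDI1 reverses the matrix response even alongside working complex I.

3. Eliminate any GFP reporter coexpressed with NDI1, as it distorts the probe's ratio.

4. Record each cell without interruption before, during and after hypoxia near 15 mmHg. Subtract background, calculate R = F400/F484, and obtain ΔR = R(hypoxia) − R(baseline), reading before oxygen returns.

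5. Confirm recovery, then add 0.1 mM hydrogen peroxide to show that the probe responds.

6. Compare signs first. Expect negative ΔR without NDI1 and positive ΔR, meaning oxidation, with it. This pattern has had little independent confirmation, so let your pilot decide.

7. Identify the active enzyme using NADH autofluorescence and 1 µM rotenone. In wild type, rotenone should raise NADH and prevent a further hypoxic increase. With NDI1, it should do little, and the hypoxic increase should persist. Allow for NADH rising two to three times faster in rescued cells.

8. Base group sizes on the pilot's matrix ΔR, its variability between mice and the smallest antioxidant effect worth detecting. Cells from one mouse are not independent animals.

If the reversal appears, state that the rescued line has altered ROS compartmentalization, and test the antioxidant in NDI1-free wild types for claims about normal sensing. Matrix oxidation alone does not establish that ROS drives the rescue, because NADH signaling is restored too.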